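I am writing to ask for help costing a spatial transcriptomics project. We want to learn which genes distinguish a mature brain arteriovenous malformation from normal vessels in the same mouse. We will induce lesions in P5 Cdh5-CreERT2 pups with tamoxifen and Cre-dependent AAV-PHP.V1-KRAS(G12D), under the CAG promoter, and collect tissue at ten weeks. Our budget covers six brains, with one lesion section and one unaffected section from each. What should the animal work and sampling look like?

Your comparison depends mostly on the vector dose, because you need both adult survivors and unaffected tissue. Borrowing a conservative gene-transfer dose will not secure either. As little as 1×10⁹ genome copies creates close to 60 lesions, so your reference sections could lie beside other malformations, and early deaths would leave a selected set of mice.

Aim instead for two lesions per brain. Allowing 1.6×10⁷ copies for each, that means roughly 3×10⁷ per pup. Give 10 µL of 3×10⁹ copies/mL retro-orbitally under anaesthesia, together with 100 µg subcutaneous tamoxifen.

Treat that figure as provisional, as little calibration stands behind it. Before buying slides, run your batch at 1×10⁷, 3×10⁷ and 1×10⁸ copies and assess number, spacing and ten-week survival.

If four in five mice survive and 85% carry a lesion, six usable brains require nine Cre-positive pups, so budget for about twelve. Add Cre-positive controls receiving empty vector and tamoxifen. Map each whole brain before selecting reference regions. Finally, check key genes in human tissue, since viral KRAS overexpression may not capture the disease fully.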